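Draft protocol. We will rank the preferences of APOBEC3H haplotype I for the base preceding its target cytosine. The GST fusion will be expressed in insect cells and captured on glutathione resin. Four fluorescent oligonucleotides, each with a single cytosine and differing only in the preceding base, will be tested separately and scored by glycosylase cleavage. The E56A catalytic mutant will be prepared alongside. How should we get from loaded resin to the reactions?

Comments. Contaminating nucleases could imitate product, but the E56A preparation will reveal that.

The unwritten step matters more, because it decides how much handling comes between isolating the protein and measuring it. A fragile protein can stop working when moved into new surroundings, and a comparison made afterwards then says little about its normal behaviour.

Here that move would be elution. This particular fusion has been reported to be clearly active on resin and undetectable once released. The observation is unquantified and its cause unknown, so working quickly can't be counted on to help. You could get four blank lanes, lose the ranking, and wrongly decide that the enzyme accepts none of these substrates. An inactive eluate would not show that. Freshly washed beads are adequate for approximate preferences, so use them as the enzyme.

1. On the day of capture, wash in cold PBS with 250 mM NaCl, first with 1% Triton X-100 and then without.
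2. Without eluting, make a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
3. Immediately dispense 18 µL portions with a wide-bore tip, remixing so that each substrate gets equal enzyme.
4. Add 2 µL of 1 µM oligonucleotide and keep suspended for two hours at 37°C.
5. Pellet the beads, treat the supernatants with uracil DNA glycosylase and then alkali, and compare the fractions cleaved on a denaturing gel.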